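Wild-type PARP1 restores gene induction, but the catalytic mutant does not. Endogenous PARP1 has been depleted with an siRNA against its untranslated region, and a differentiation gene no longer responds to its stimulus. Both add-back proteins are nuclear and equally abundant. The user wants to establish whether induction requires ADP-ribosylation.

Add variants that are inactive for different reasons before assigning the phenotype to catalysis. An active-site substitution may also change conformation or binding, which abundance and nuclear localization cannot exclude. A neighboring substitution may do the same.

Give priority to blocking activation. DNA activates PARP1, so substitute a single DNA-contacting residue in a zinc finger, leaving the zinc ligands that maintain the fold untouched. Also delete the catalytic domain while keeping the interaction domains complete. Express these at matched levels in depleted cells alongside the original constructs. Measure DNA-stimulated ADP-ribosylation in a PARP1-null background and, ideally, in the working line. Then record activity and induction side by side.

- If any inactive variant rescues, catalysis is probably dispensable despite the other failures. Look for weak residual activity, and test the deletion in knockout cells.
- If all fail, a catalytic requirement is more plausible but unproven. DNA binding could itself be needed.
- If only the original mutant is available, report its failure to rescue and leave catalytic dependence unresolved.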